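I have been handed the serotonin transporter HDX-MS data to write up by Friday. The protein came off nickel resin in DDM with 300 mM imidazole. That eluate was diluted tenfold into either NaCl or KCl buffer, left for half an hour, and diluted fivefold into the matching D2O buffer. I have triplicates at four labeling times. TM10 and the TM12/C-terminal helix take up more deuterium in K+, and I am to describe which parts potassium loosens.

Both samples held 30 mM imidazole during equilibration and 6 mM during labeling. Equal amounts cancel only if both states respond equally, and imidazole can raise this transporter's exchange in these very regions in K+ while barely affecting it in Na+. That is a warning, not proof, so I need a test. I'll dialyze protein into each buffer, confirm ligand binding, and label both with and without imidazole restored to those concentrations. Potassium gets credit only for differences that persist without imidazole. Friday's draft will report the increases and carryover, leaving the cause open.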